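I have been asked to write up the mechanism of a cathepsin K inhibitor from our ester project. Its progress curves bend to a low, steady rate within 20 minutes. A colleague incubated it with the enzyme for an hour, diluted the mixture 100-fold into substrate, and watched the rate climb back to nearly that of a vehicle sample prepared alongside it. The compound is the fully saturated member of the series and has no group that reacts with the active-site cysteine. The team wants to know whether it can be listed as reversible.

A progress curve counts all inhibited enzyme, however it is held, while dilution shows only what stays inhibited. I should therefore ask whether this complex could have become permanent had it been left longer.

That can happen with a mild Michael acceptor, such as an unsaturated ester. Binding shuts the enzyme down within minutes, but the permanent bond may take hours, so an early dilution releases inhibitor that would eventually have stayed. For such a compound I would compare preincubations of about 1 and 12 hours, each against an equally aged control.

This compound, though, is saturated and has nothing else for the cysteine to attack. There is no bond-forming step to wait for. The hour only had to cover binding, and the progress curves show that it did. The vehicle sample was the same age, so the comparison is fair too.

An overnight incubation is unnecessary. I will divide the final recovered rate by the vehicle rate and list the compound as reversible, stating the one-hour preincubation and the 100-fold dilution.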